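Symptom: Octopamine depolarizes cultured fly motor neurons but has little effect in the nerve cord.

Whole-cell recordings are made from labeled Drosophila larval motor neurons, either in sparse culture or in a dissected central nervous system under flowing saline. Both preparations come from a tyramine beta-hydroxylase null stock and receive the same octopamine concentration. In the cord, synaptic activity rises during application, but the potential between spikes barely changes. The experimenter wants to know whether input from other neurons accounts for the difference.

A dose can fail in intact tissue because the tissue already makes enough of the modulator to saturate the response. Where that is possible, production should be suppressed and the dose repeated before the circuit is blamed. These larvae, however, lack the enzyme that makes octopamine. There is no native supply to suppress, so proceed with the ordinary checks of delivery and synaptic input.

1. Prepare fresh octopamine and confirm that it works on cultured cells that day. Use the same saline and pipette solution in both preparations.

2. Open the sheath over the motor neurons, and use a dye to confirm that the perfusate reaches them. The rise in synaptic activity suggests that drug enters the cord, but it could be acting elsewhere.

3. Bring cells to a similar starting potential, and dose at a consistent time after break-in, since whole-cell recording can wash out signaling components.

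4. Measure the potential between spikes before application and at fixed times afterward, such as 30 seconds and 3 minutes. Take the later value minus the initial value as the response.

5. In fresh cords, block spike-driven transmission with a sodium channel blocker, or use antagonists for the suspected synaptic receptors. Confirm that the targeted events disappear, and run vehicle controls for the same duration.

6. Test those blockers on cultured cells too. Any treatment that removes the isolated response cannot distinguish direct from circuit effects. Be especially wary of cadmium and low-calcium saline, which also affect the neuron's own conductances.

7. Apply the original octopamine dose and compare blocked cords directly with controls.

If blockade restores the depolarization, opposing input is the reasonable reading, and individual antagonists can narrow down its source. If it does not, look at residual transmission, access to receptors deep in the cord, and changes in receptor expression during culture.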